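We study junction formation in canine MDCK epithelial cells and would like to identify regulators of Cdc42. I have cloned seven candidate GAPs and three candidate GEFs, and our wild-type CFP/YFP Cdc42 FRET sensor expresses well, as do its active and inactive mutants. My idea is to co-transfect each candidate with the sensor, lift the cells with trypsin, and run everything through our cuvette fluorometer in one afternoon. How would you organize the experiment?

Plan to measure the GAPs in attached cells, and reserve trypsinized cells for the GEFs, subject to a short pilot. Trypsinization alone can take a wild-type sensor from nearly fully active to baseline, as it does for overexpressed TC10 in HEK293T cells. A real GAP then appears to do nothing. Uniform handling cannot recover that range, and chilling is no guarantee.

The evidence covers only that sensor and line, and does not separate lost adhesion from other effects of trypsin, so your system may differ.

1. Run the pilot with wild-type and both mutant sensors, each attached and trypsinized. Excite near 433 nm, collect from 450 to 600 nm, and subtract a sensor-free blank. Divide emission at 527 nm by emission at 475 nm to obtain R.
2. Score the wild type as (R − R_inactive)/(R_active − R_inactive), using mutants prepared the same way. A preparation scoring near one suits GAPs, and one near zero suits GEFs. If suspended cells stay high, your cuvette will serve for GAPs.
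3. Otherwise, set up the GAP screen on coated optical plates. Include sensor alone, both mutants, a known Cdc42 GAP, an unrelated GAP and the blank.
4. About 48 hours after transfection, rinse gently and fix in place, starting with 3.7% formaldehyde for 15 minutes. Wash with PBS, and verify the range against live attached cells.
5. Read several spots per well from underneath, with the monolayers under PBS. Switch to widefield ratio imaging if the plate is too fluorescent.
6. Recheck the sensor-only score. If it is near zero or the known GAP fails, draw no conclusions from negatives.
7. If trypsin gave a low baseline, test the GEFs in suspension and look for increased R.
8. Compare each candidate with sensor alone over at least three independent transfections, ideally as both full-length protein and catalytic domain.

Hits will show altered Cdc42 activity in cells, but direct action needs separate evidence.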